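A clay loam holding 60% of its maximum water can be too dry for earthworms, although that percentage suits artificial test soil. Its fine pores hold the water too tightly, so each soil needs its moisture set by suction.

Chemists make a related error when they avoid copper granules for sulfur removal because copper powder destroys certain pesticides. Well-rinsed granules preserve most of each in solvent, probably owing to their smaller surface. In both cases, an expectation outlives the physical structure that justified it.

**Worked case**

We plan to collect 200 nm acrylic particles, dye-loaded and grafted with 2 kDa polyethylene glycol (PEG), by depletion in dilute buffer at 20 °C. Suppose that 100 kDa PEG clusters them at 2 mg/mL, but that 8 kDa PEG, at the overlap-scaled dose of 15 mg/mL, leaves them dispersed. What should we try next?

The failed dose would come from a rule that ignores surface structure, and such rules treat every material as the one they were built for. Long-chain behaviour stands where artificial soil and copper powder stood. The overlooked structure may be the brush, which small coils could penetrate. Abandoning short PEG now might discard a usable method.

The analogies cannot supply a dose, but PEG-grafted polystyrene offers a tentative one. There, 2–8 kDa PEG needs 40–50 times the mass concentration of 100 kDa PEG, about 80–100 mg/mL, and produces fast settling. Acrylic particles may differ, so test them at 0, 40, 60, 80, 100, 125 and 150 mg/mL from a 300 mg/mL stock. Extend upward if no sediment appears. If it does, dilute below onset, which should redisperse flocs formed by depletion.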